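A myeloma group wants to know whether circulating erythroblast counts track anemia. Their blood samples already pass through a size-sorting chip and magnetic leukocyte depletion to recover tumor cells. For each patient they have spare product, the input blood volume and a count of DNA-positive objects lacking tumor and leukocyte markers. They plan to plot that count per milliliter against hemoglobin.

Size sorting retains large objects, including nuclei without cytoplasm. Depletion and lineage staining require surface antigens, which those nuclei lack. Therefore:

Unstained count = bare nuclei + erythroblasts + others.

The first term can far exceed the second, so the planned plot could mostly track bare nuclei. Stain the spare product with concanavalin A, CD45/CD16, glycophorin A and CD41, which together can identify over 90% of background. Score lectin-positive, lineage-negative objects as bare nuclei, confirming absent cytoplasm in brightfield. Plot only glycophorin A single-positive cells per milliliter, measuring each patient because typical proportions are poorly established.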